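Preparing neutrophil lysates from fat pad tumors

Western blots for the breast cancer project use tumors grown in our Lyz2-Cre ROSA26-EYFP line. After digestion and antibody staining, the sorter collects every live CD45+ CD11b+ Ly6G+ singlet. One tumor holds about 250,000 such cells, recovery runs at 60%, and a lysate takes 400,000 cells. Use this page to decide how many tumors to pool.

1. Keep the existing gates. Lyz2-Cre can leave most tumor neutrophils unlabeled, which cuts yields when collection depends on EYFP. This sort uses antibodies alone, so no labeling correction applies.

2. Multiply cell number by recovery, because fluorescent and dark cells are both collected: 250,000 × 0.6 = 150,000 per tumor.

3. Pool three tumors, since 400,000 ÷ 150,000 rounds up to three.

4. If you ever add an EYFP gate, measure labeling in your own tumors first, as reports of the shortfall are inconsistent.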